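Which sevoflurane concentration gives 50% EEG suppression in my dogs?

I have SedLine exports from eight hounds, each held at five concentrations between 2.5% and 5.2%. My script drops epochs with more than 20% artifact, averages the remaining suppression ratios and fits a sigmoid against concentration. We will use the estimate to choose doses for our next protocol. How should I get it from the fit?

Revisit that filter before fitting. SedLine sometimes flags heavily suppressed EEG in motionless dogs, so you could be deleting the deepest epochs and overestimating the concentration needed. Review raw EEG, suppression ratio and muscle activity together. Restore nearly flat stretches with quiet muscles and acceptable impedance, score them as 100 × suppressed time / total time, and fit with and without exclusions.

Check unflagged epochs too, since they can be heavily suppressed. Limited evidence puts average artifact at peak suppression above awake levels for sevoflurane but below them for isoflurane and propofol, for unknown reasons.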